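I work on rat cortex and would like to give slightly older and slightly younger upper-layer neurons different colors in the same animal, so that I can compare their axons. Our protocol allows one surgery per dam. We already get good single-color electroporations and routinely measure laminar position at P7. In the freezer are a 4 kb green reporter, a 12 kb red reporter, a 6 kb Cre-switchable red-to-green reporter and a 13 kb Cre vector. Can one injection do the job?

It may, if you deliberately pair a short plasmid with a long one. Embryonic tissue appears to behave like a gel, letting compact DNA reach older cells that have begun moving outward. Bulky DNA mostly stops at the ventricular lining, whose later offspring settle closest to the pia. Read the long plasmid as marking the younger cohort. Assuming that it dilutes away first and marks the older one would reverse your assignments.

1. Start with the 4 kb green and 12 kb red reporters at your usual upper-layer stage. Expect double-labeled cells above a green-only fringe.
2. Run both preparations uncut, and keep the stocks cold. Replace a badly nicked green preparation, since relaxation may cost it its speed advantage.
3. Scale mass concentration to length. Green at 0.9 µg/µL and red at 2.7 µg/µL are equimolar and stay under the limit of about 4 µg/µL. The stagger will persist.
4. For more distinct axon colors, or if red is weak, use the switchable reporter at about 2 µg/µL with Cre at 15–25 ng/µL. Now the switched, green neurons should tend to be younger and more superficial. Compare doses between hemispheres until color counts are about equal, and repeat for every new Cre stock. Near 150 ng/µL, you risk losing red altogether and weakening green.
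5. Measure every soma's distance from the pia, and calculate one difference between population means per rat. Those differences are your replicates, since absolute depths shift with embryo age and field strength.
6. Confirm that two reporters of equal length co-express without separation. Also exchange the fluorophores between your long and short backbones. Deep cells are generally dimmer, so you need to see the pattern follow length regardless of color.

In mice, expect heavily overlapping cohorts whose centers are only a few tens of micrometers apart. That guidance rests on few brains, with firmer support for length than for supercoiling, and applying it to rats is an extrapolation. There is no calibrated conversion from kilobases to distance, so measure your pair's separation before committing to axon tracing.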